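Can an empty final sample show that nothing happened? In worm embryos, assembly of a DNA-unwinding enzyme is often judged from chromosomes at mitosis. Enzyme that assembled but never switched on can be gone by then, possibly because it is unstable, and is scored as never having assembled.

In fish tanks, low antibiotic doses shift the bacteria in the water. A week after dosing ends, the community can resemble that of untreated tanks, possibly because fresh water flushes out drugs and bacteria. In both cases, the evidence expires before anyone looks.

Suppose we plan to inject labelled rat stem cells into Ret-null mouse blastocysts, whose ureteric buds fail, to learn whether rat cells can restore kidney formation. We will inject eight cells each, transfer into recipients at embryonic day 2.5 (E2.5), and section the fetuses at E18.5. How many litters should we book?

That depends on which embryos last until collection. Like the inactive enzyme, a kidney could form and be missing later, although here the whole embryo would be lost. In Osr1-null hosts, rescue takes roughly 30–40% rat cells in the tail, and embryos with that much reportedly do not survive beyond E14.5. If Ret-null hosts need as much, extra E18.5 litters will only add weak chimeras and strengthen a false negative. Their threshold is unknown, so size the experiment from a pilot.

1. Collect at E13.5, eleven days after transfer. Record viability, genotype and kidney number.
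2. Measure labelled tail cells by flow cytometry, checking in non-null littermates that tail tracks kidney contribution.
3. Plot kidney number against tail chimerism for each genotype. Treat absent kidneys as inconclusive if no null reaches 30–40%.
4. Book litters according to the yield of live, highly chimeric nulls.
5. Replace the E18.5 sections with E13.5 kidneys cultured on filters for five to seven days.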